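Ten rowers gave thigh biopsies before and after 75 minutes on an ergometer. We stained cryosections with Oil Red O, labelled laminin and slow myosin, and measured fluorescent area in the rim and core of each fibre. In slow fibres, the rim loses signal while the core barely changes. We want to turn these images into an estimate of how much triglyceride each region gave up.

Most people would subtract the second measurement from the first in each region. Consider, however, how the signal arises:

Stained area = true droplet area − missed droplet area + other stained area.

Subtraction recovers true depletion only if the last two terms stay constant or cancel. Oil Red O can miss half the droplets or more, possibly through high background, and a droplet that was never detected cannot be seen to disappear. It may also stain membrane lipids near the edge. Uniform depletion can therefore look peripheral. Averaging across rowers reduces noise but preserves this shared bias.

A second measurement is therefore needed. Stain fixed spare sections with BODIPY 493/503 for 20 minutes in darkness, with paired biopsies on one slide, and image within a day. Using uniform thresholds, calculate 100 × stained area / region area for 2 µm and 5 µm rims and their cores, then test the region-by-time interaction. Evidence favouring BODIPY is limited, and electron microscopy provides an independent check. Without either, report staining changes and acknowledge that core depletion may have been missed.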